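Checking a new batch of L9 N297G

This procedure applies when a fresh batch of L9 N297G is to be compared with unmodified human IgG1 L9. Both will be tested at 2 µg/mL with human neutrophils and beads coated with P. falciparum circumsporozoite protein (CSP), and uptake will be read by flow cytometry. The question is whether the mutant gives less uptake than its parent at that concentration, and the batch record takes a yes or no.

Use the standard bead assay. Bead results need extra care when someone wants to derive a dose for live parasites, because potent antibodies drive robust uptake of P. berghei sporozoites expressing P. falciparum CSP at 5 ng/mL, while bead uptake is largely lost below 100 ng/mL. This check derives no such dose. It asks about loss of function at 2 µg/mL, where beads respond clearly, and N297G impairs uptake of beads and sporozoites alike.

1. Dilute both antibodies to 2 µg/mL in the same buffer. Equal concentrations ensure that a lower signal doesn't merely reflect less antibody.
2. Prepare replicate wells of parent, mutant and no antibody from one bead batch. The parent shows that the assay is working, and the wells without antibody show background uptake.
3. Coat and wash the beads by the usual procedure, treating every well alike. Uneven handling could introduce a difference unrelated to the mutation.
4. Stain a spare aliquot of each bead preparation for bound human IgG. N297G leaves opsonization intact, so similar staining rules out a batch that simply fails to bind.
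5. Add equal numbers of neutrophils from one donor, and incubate all wells for the same time. Donors vary, so the comparison must be made within a donor.
6. Acquire all samples with the same settings and gates, then compare each antibody with background. Expect the parent to be clearly above it and the mutant to be close to it.
7. Repeat the run if the parent gives no clear signal, since a failed assay cannot show loss of function.

If the mutant coats the beads normally and gives clearly less uptake than the parent, enter yes in the batch record. No sporozoite run or low-dose titration is needed.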